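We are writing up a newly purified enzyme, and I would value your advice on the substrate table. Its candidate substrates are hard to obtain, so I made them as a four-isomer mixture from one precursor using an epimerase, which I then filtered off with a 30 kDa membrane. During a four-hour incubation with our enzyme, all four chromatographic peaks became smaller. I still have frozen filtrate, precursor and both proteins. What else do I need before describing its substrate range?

At present you can say, at most, that one or more components are accepted. An enzyme with a single substrate would give the same chromatograms if some epimerase remained, because the other three isomers would continually replace the one removed. Here is how I would settle it.

Start by thawing some filtrate and adding enough precursor to shift the isomer ratio clearly. Hold it under assay conditions for four hours without your enzyme. Movement back towards the original ratio shows that interconversion continues. Everything else depends on this result, and neither the membrane specification nor incubating the equilibrated filtrate by itself can substitute for it. Filtration failure has been inferred from reaction behaviour in just one system, so I cannot tell you how likely it is in yours.

Should the ratio move, try another removal method, such as affinity capture, then repeat the challenge and make sure the isomers are undamaged. Compare the cleaned reaction with one given a fresh dose of epimerase. Any peak that disappears sooner with epimerase is probably leaving by way of another isomer.

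Next, turn your attention to what appears. Collect a time course with closely spaced early points, and count and identify the products. A stereospecific enzyme normally makes one per substrate. A lone product suggests a lone substrate, unless several products overlap or the chemistry erases the stereochemical difference. Watch also for product formation that outlasts its apparent source.

Then link products to isomers. Run the precursor with no history of epimerase exposure, followed by each isomer you can purify. For those too fragile to isolate, make a smaller set with a more selective epimerase.

Finally, compare substrate consumed with product made and any cofactor used, alongside an incubation lacking your enzyme. This exposes simple decomposition.

Enter an isomer in the table once it gives matching product and you have excluded interconversion, including any that is spontaneous or caused by your enzyme preparation. Do not extract specificity constants from the existing depletion data.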